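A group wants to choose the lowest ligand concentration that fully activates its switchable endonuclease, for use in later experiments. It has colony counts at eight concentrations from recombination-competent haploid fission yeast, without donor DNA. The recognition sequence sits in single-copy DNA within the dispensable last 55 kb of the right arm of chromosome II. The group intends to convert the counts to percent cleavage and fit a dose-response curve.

Let c be the fraction of cells cut and h the fraction of those that heal. Survival is S = (1 − c) + ch = 1 − c(1 − h).

Thus c = 1 − S requires h near zero. At a dispensable end, degradation can reach a repeat some 20 kb inward, which recombines to acquire a telomere. Then h approaches one, and S stays near one at every dose.

Repeat the titration at an internal site between essential genes, without flanking direct repeats. Calculate S as induced over uninduced colonies, normalized to a no-site control, and check against directly measured cutting before fitting.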